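A glance at overall disease scores can wrongly dismiss a plant's resistance gene. The gene may sharply reduce yellowing while leaves curl as much as ever, and curling then dominates the rating. Any measure that merges differently behaving parts can conceal a large effect.

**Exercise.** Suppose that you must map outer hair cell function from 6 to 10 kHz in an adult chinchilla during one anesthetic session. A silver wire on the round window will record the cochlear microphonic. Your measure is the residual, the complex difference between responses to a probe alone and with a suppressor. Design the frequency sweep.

**Solution.** The wire merges hair cell currents as the rating merges symptoms, but currents can also subtract. At the probe's traveling-wave peak they largely cancel, so a suppressor placed there makes healthy tissue look feeble. At 4 kHz, expect a residual about 18 dB below the probe-alone response.

Symptoms can be scored separately, whereas these currents arrive already added. You must therefore select cells that work in phase. A suppressor at 2.1 times the probe frequency does so, giving a residual only about 8 dB down that reflects the suppressor's place. Sweep it from 6 to 10 kHz at 55 dB SPL, with a 30 dB SPL probe following from about 2.9 to 4.8 kHz. Plot the results against suppressor frequency.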